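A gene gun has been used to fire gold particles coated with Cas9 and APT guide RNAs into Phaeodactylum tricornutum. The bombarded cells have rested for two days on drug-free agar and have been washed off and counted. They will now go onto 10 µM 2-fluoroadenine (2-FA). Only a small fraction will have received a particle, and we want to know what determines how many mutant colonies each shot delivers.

Add 5 µg/ml adenine to the 2-FA agar. A knockout colony requires a cell to lose both APT alleles and then survive plating, so

knockout colonies = cells plated × fraction edited × fraction recovered.

Once editing is over, the medium controls the last factor. Adenine raises it substantially while unedited cells still die. This could not be deduced from the pathway, since knockouts lack the enzyme that salvages adenine and wild-type cells are harmed by it. Direct evidence is limited, so divide one shot between supplemented and unsupplemented agar to measure your gain.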